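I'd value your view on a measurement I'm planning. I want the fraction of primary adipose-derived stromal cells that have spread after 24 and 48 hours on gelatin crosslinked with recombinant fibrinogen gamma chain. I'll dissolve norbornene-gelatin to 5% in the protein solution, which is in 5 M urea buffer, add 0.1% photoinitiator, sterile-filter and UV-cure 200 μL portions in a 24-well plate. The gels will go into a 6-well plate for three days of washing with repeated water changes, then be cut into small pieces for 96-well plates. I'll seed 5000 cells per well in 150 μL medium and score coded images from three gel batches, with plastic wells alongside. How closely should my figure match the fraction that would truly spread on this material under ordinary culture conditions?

I start with the urea, since 5 M would certainly kill cells. A 200 μL gel in a 24-well plate is roughly 1 mm thick, so urea should diffuse out within an hour or so, or a few hours after swelling. Each change of several millilitres dilutes it at least roughly tenfold. Harm would need tens of millimolar, and four or five changes take it below 1 mM. Three days is ample, and leftover photoinitiator leaves too.

Next I notice that the gels enter culture full of water. A small piece might hold roughly 10–30 μL, lowering the osmolarity of 150 μL of medium by about 6–17%. Stromal cells adjust to that well before 24 hours. I would worry if the piece approached half the medium volume, but that would be a thick slab filling the well.

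I also picture some cells sliding off and spreading on the plastic underneath. They would inflate the figure if counted, but focusing on the gel surface separates them readily.

So I expect your figure to be a good estimate of spreading on this material, within ordinary scoring and batch variation, with most attached cells probably spread by 48 hours given gelatin's adhesion sites. I would report it as the fraction of cells on the gel surface that have spread. Soaking the pieces in medium before seeding is an easy way to remove the small dilution, but I would not expect it to change the conclusion.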